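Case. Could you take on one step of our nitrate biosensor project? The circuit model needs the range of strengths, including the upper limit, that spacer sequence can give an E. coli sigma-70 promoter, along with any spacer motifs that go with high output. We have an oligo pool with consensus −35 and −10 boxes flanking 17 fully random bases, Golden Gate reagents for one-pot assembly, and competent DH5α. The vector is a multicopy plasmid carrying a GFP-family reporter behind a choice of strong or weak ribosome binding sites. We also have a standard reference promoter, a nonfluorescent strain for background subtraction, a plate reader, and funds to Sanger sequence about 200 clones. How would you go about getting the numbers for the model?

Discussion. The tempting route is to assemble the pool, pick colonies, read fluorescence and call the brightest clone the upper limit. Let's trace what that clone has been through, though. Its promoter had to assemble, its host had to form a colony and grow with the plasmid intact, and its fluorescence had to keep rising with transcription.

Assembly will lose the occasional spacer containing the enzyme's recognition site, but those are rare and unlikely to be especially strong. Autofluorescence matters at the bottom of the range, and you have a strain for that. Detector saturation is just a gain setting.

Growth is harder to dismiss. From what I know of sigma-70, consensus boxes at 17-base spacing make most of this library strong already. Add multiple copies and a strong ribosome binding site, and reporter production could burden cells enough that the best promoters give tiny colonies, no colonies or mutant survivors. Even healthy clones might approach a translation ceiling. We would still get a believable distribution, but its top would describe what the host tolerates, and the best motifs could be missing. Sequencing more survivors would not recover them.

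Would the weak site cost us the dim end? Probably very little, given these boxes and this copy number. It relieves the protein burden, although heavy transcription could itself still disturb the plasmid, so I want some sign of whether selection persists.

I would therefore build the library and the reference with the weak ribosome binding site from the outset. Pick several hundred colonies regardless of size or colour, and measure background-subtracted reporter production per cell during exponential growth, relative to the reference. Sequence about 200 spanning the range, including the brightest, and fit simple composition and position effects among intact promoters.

Could those clones tell us whether selection persists? They might all grow well and have intact boxes even if most of the pool had died, because a variant that never forms a colony leaves no growth curve. To see an absence, I need to know what the plates would have held without strong transcription.

So alongside the library, assemble a control with the same random region and both boxes destroyed, matching DNA amounts and competent cells across three replicate assemblies. If the promoters are harmless, the two should give similar colony counts. A deficit beyond the replicate scatter would suggest that variants are being lost despite weak translation.

Then reserve about forty of the reads for random control clones and forty for random library clones, and compare their composition. Any two specified bases at a fixed position should appear about once in sixteen, and the control will reveal synthesis bias. A motif far commoner in the library may be there because it weakens the promoter enough for its host to live. Comparing bright with dim clones would miss that, since both would carry it.

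If yield and composition match the control, give the model the measured range and motifs. Otherwise, report the maximum as the strongest recoverable in this construct, a lower bound, and do not enter enriched motifs as strengthening.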